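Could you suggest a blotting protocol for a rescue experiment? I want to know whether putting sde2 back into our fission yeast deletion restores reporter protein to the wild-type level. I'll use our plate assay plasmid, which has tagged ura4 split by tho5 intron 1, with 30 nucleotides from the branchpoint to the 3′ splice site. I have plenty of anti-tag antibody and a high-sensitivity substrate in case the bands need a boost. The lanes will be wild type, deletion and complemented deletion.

Most people would answer faint bands with more antibody or a longer exposure. Here the main limitation is the plasmid, which yields little spliced product even in wild type. With wild type and the deletion both near background, you couldn't tell full rescue from none.

Move all three strains to the version with about 21 nucleotides of spacing. The deletion will grow without uracil on that construct, but its protein deficit is easier to see. Run a short series of 12, 21 and 30 nucleotides on the first gel, with the shortest serving as your detection control.

If you'd prefer to keep your present plasmid, first blot wild type and the deletion beside serial dilutions of extract from wild type carrying the efficient 12-nucleotide reporter. Keep it if wild type is clear and the deletion weaker. Switch if both remain faint after loading more.

Otherwise, score rescue of growth at 30 nucleotides, and judge rescue of protein at 21 by where the complemented strain falls between the two controls.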